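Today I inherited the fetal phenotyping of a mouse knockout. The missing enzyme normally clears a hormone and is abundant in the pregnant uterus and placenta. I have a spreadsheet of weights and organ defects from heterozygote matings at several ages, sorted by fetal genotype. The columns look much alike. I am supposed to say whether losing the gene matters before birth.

Which of these fetuses do I know to be normal? All had mutant mothers, so the columns could match because everyone is delayed, including the wild types.

I need wild-type × wild-type pregnancies running beside new intercrosses at every age, from our colony and matched for maternal age and parity. I will keep comparing genotypes within litters, but also compare the two kinds of wild type, with dams as my replicates. A shared effect is only a possibility in this line, and that second comparison will test it.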